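Dear student,

A hasty reader, seeing flies become more nocturnal when their clock cells overproduce an enzyme, would conclude that the enzyme governs daily activity. But unrelated proteins can shift activity too, possibly by burdening the cells. The parental flies used as controls make no extra protein, and cannot expose this.

Similarly, mouse blood progenitors given a signaling protein on lipid-protein disks can outgrow those given buffer. Some of that gain can come from the disks, which promote growth even when empty, for reasons nobody knows. In each case, the control lacks the whole package while the claim concerns one part.

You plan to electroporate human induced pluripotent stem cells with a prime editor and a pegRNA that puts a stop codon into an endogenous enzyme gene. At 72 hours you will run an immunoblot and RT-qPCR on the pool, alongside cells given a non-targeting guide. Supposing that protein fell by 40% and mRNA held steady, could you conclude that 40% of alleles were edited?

You could not. Your control never brings the editor to the gene, so any consequence of its being there would pass for editing. The bound nickase corresponds to the flies' extra protein load or the empty disk, although no shared mechanism is implied.

With plasmid reporters in HEK293T cells, a targeted nickase can reduce protein without installing anything or lowering the transcript. For your gene and cells this is only a suspicion, but it would make 40% too high, and steady mRNA would not dismiss it.

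Where fly workers can use an unrelated protein, you need something that goes to the very same site. Add cells given your pegRNA with H840A nickase lacking reverse transcriptase, and see whether their band weakens. Take DNA from every group at 72 hours, and quote the fraction of aligned amplicon reads bearing exactly your edit. Before claiming a knockout, confirm it in sequence-verified homozygous clones.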